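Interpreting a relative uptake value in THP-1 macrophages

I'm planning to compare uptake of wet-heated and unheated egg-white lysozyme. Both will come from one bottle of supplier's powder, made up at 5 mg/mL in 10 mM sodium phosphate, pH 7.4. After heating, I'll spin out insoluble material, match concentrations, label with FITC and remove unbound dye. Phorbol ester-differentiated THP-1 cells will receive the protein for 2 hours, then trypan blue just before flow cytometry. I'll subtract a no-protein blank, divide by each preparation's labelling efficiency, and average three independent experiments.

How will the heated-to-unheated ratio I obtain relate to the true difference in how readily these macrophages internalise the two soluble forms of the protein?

Your ratio should be a reasonable estimate of the true relative uptake over those 2 hours. A value near 2 would mean that the cells internalise roughly twice as much of the heated soluble protein.

Matching concentrations after the spin accounts for protein lost as precipitate, and dividing by labelling efficiency accounts for one form carrying more FITC. Removing free dye, quenching surface fluorescence with trypan blue and subtracting the blank leave a signal that comes mainly from internalised protein.

Lipopolysaccharide in the powder could affect macrophage behaviour, but to skew the ratio it would have to act quite differently in the two arms. Both preparations share one bottle and buffer, and ordinary wet heating neither adds endotoxin nor destroys much of it. The spin might shift its level somewhat, but 2 hours allows only a modest change in uptake capacity, so any difference between arms should be small. You can attribute a clear, consistent departure from 1 across your three experiments to heating the lysozyme.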